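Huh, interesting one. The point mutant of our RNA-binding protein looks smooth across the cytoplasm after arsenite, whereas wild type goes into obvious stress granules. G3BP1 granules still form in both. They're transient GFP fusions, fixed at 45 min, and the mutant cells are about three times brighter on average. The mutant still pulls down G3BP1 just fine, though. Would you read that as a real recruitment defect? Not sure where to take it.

Not yet. At three times the expression, diffuse GFP could hide normal granules, or the excess protein could saturate recruitment. The pulldown doesn't settle it either way, since binding G3BP1 in lysate doesn't guarantee entry into granules.

I'd take it in this order:

1. Compare cells of matched GFP brightness in your existing images, provided they're unsaturated and share settings. Segment granules on G3BP1, divide GFP inside them by GFP in nearby cytoplasm, and plot that against expression. If equally bright wild type also looks smooth, expression explains it. If dim mutant cells stay near one while matched wild type is enriched, the defect is probably real.
2. If the ranges barely overlap, repeat with about a third as much mutant plasmid, topped up with empty vector. Inducible lines are the fallback.
3. If the difference holds, image live from 0 to 90 minutes of arsenite to distinguish absent from delayed recruitment and exclude a fixation artefact.
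4. Then test RNA binding by UV crosslinking and immunoprecipitation, especially if the mutation lies in an RNA-binding domain. Repeat the pulldown with matched inputs, with and without RNase, because extra mutant protein could conceal weaker binding.

A mutant that retains G3BP1 binding but loses both RNA binding and recruitment would be a useful separation of function, suggesting that RNA is what brings your protein in.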